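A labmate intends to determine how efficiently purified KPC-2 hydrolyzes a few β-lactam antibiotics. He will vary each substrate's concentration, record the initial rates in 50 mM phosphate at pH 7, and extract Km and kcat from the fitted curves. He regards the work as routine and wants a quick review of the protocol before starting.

Each rate reflects enzyme meeting both substrate and buffer. Phosphate competes with substrate on KPC-2 (apparent Ki roughly 7 mM), so his Km values can be inflated severalfold. He should substitute 10 mM HEPES containing 150 mM NaCl and 0.1 mg/mL BSA, pH 7.0.

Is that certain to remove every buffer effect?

No. It avoids phosphate inhibition, but HEPES also raises Km as it gets stronger. He should compare replicate curves across 10 to 100 mM buffer, matching pH and, with NaCl, ionic strength. He should proceed in dilute HEPES and report any trend.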